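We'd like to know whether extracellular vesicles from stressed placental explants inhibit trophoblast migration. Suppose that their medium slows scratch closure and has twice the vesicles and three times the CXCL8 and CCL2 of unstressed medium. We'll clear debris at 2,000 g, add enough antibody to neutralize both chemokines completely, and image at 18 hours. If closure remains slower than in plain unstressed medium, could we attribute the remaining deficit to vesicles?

You're reasoning by subtraction, in which whatever survives the removal of one cause is assigned to another. That works only if the removal does no damage of its own. Taking away all of a signal that cells normally use can create a new deficit, which is then credited to the next suspect.

In your design, complete neutralization removes the chemokine that unstressed explants would provide, along with the increase. The leftover slowing could be entirely of your own making. You would overestimate the vesicles' contribution and underestimate that of the chemokines.

So the attribution wouldn't hold. Trophoblasts probably migrate best with baseline CXCL8 and CCL2, and more slowly on either side of it, though that curve is inferred from sparse evidence. Try to bring the chemokines back to the unstressed level. In the scratch assay, give both media each antibody alone and the two together at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, with isotypes matched for total IgG. Rescue that disappears at higher doses, with slowed controls and inert isotype, would suggest over-neutralization. If controls slow and nothing rescues, try lower and intermediate doses before turning to direct tests of the vesicles.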